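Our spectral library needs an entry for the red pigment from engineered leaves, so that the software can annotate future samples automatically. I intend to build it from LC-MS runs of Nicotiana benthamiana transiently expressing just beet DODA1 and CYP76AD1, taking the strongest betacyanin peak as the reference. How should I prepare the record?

Betanin and gomphrenin I share m/z 551.1 and a 538 nm maximum, but separate on an RP18 column. Without an added glucosyltransferase, these leaves make a small amount of betacyanin that is mainly gomphrenin I. Filing it as betanin would pass the wrong name to every later match. I will therefore run standards of both beside my extract, confirm that they separate, and name the record by retention time. For a betanin entry, I will use leaves that also express the 5-O-glucosyltransferase Db5GT.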